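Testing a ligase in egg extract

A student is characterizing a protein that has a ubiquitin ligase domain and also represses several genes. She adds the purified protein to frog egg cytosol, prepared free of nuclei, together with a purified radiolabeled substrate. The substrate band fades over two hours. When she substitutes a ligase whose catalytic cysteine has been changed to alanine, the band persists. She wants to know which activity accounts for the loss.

Such data arise when a fixed supply of labeled substrate is consumed by a reaction requiring the catalytic cysteine. In living cells, mutating that residue can also relieve repression of the substrate's gene, making transcriptional control look like degradation. Here the substrate was supplied ready-made and there are no nuclei, so the ordinary interpretation holds. Use equal amounts of both enzymes, include a buffer control, and plot the fraction of label remaining, counting ubiquitinated forms. Faster loss with wild type supports ligase-dependent degradation.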